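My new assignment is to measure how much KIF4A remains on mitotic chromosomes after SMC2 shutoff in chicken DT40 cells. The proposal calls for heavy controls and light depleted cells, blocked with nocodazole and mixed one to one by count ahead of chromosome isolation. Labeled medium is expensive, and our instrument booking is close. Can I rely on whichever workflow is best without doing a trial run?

I can rely on the choice of design. In this system, mixing by count produces an apparent core histone loss approaching half, which H4 normalization alone doesn't repair. Separate isolation followed by mixing at equal DNA gives comparable histones. The evidence is slim, but it concerns these very cells and this depletion. Any early-mixed sample would let me check, through a joint fall in its unnormalized histones.

So I'll make three preparations per label under identical conditions, pool each set, quantify DNA by PicoGreen, and unite equal amounts for all later processing.

Two things can't be taken on trust. I must count mitotic cells in our cultures and choose a shutoff time that leaves at least 80%, even if depletion is incomplete. I must also see the histones balance in the final data. Otherwise I'll revisit the DNA readings and consider a true difference. Small effects will need independent pools too, since handling errors aren't shared.

I'll go straight to equal DNA with those checks built in, and divide KIF4A's depleted/control ratio by H4's only when they pass.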